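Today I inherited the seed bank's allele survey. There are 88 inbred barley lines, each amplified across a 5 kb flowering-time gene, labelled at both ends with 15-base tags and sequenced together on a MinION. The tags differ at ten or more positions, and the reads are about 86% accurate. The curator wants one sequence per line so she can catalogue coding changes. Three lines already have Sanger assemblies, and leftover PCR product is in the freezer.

I need single-base accuracy, so clean bins come before large ones. Tag spacing tempts me to allow four edits, but a badly read tag can resemble its neighbour, especially with indels, and a fuzzy search can hit flanking DNA. I cannot count on polishing to outvote another line's reads. In mixed-species pools, loose matching can cost about tenfold in error. The penalty for similar alleles is less certain, so I will check it here.

I will demand both tags within two edits and keep primer tolerance separate. After length and quality filtering, each line needs 30 reads, preferably 100 or more. Lines under 30 get one try at three edits, and then I go back to the freezer and resequence.

Before polishing, I will cluster each bin, though similar alleles could hide mixing. Unused tag pairs should be more telling, so I will vary the tolerance and stay below any jump in their share. Finally, I will repeatedly subsample the Sanger lines at several depths. If consensus error is still dropping at our typical coverage, we need another run.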